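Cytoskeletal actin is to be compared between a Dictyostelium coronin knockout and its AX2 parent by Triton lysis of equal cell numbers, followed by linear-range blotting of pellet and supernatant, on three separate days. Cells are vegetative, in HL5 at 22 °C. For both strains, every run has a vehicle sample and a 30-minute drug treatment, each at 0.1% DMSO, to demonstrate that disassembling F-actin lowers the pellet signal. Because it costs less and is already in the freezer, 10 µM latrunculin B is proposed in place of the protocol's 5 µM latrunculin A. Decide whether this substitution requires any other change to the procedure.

Latrunculin B acts the same way as latrunculin A, binding actin monomers so that filaments lose subunits without replacing them. It is generally less potent, which the doubled concentration helps offset, and 10 µM is a reasonable dose for disassembling actin in Dictyostelium. Exact equivalence is unnecessary here, because the drug only has to show that the pellet signal falls when F-actin is lost. Your strain comparison comes from the vehicle samples, which never see it.

The most plausible worry specific to the B form is that its effect can fade during incubation, allowing filaments to recover before lysis. That is chiefly a concern over long exposures in serum-containing medium. HL5 has no serum, and you are treating for only 30 minutes at 22 °C, so there is little reason to redose or move the cells into buffer. Changing to buffer would also start starving cells that you want to keep vegetative.

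The knockout might respond less completely, since coronin promotes filament turnover and a monomer-binding drug depends on that turnover to empty the pellet. However, this would apply to latrunculin A as well, and half an hour is long compared with the seconds to minutes over which most of this actin is recycled. You also treat both strains in every run, so you will see each response directly. A somewhat larger residual pellet in the mutant would still leave the control valid, provided the signal clearly drops.

As for the solvent, 10 µM at 0.1% DMSO corresponds to a 10 mM stock, which is well within the compound's solubility, and the vehicle is already matched. An aliquot that had deteriorated in the freezer would reveal itself on the first blot as a failure to shift actin into the supernatant. It could not create a false difference between the untreated strains, and a separate potency test would merely duplicate the control you are already running.

Use the 10 µM latrunculin B, with no other change to the procedure.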